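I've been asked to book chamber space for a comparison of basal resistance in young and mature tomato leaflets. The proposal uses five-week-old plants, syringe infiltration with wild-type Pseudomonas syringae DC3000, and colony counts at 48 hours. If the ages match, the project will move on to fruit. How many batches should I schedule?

Before counting trays, I notice that everything will be measured through an agent that manipulates its host. A probe that alters its target leaves no native baseline, however normal things look. Fluorescent markers for the lipid PI3P tie up that lipid and scatter a cell's recycling compartment, yet cargo release carries on as usual.

My probe secretes coronatine, which dampens salicylic acid defenses. If older leaflets rely more on those, their advantage could disappear, and we'd drop the project for nothing. For tomato, that's only a suspicion.

In Arabidopsis, wild-type DC3000 can grow equally at both ages while a coronatine-deficient mutant does better in young leaves, probably because of that suppression. Even there, reports conflict, so I need a direct test. I'll book a pilot and three independent batches, each large enough for an existing mutant alongside its parent. I'll check day-zero counts, take eight samples per age and strain at 48 hours, and test the age × strain interaction. Nobody moves on to fruit until the mutant counts are in.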